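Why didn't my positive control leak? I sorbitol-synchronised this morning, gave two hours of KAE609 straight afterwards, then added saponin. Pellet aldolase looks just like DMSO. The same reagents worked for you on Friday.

Your parasites were almost certainly too young. Sorbitol kills the mature stages, so you treated rings, which don't yet have the high host cell sodium that KAE609 needs to make them saponin-sensitive. Friday's result makes bad reagents unlikely.

For the next attempt:

1. Smear the remaining culture to confirm that it's rings, then grow it until tomorrow. Aim for pigmented trophozoites at about 30 to 34 hours post-invasion, and smear again before dosing.
2. Give Friday's KAE609 concentration for two hours at 37 °C in complete, normal-sodium medium, alongside matched DMSO. To localise another protein, run 100 nM and 1 µM and judge by 1 µM, since some cytosolic proteins leak less readily than aldolase.
3. Keep the saponin lot, concentration, exposure time and packed cell volume the same as Friday's. Extract promptly, because the sensitivity reverses after drug washout.
4. Blot equal cell equivalents for aldolase and a retained membrane protein such as EXP2. Aldolase should fall in the treated pellet while EXP2 stays even.

If someone has trophozoites to spare, you can test this today with the same reagents.

Should trophozoites also fail to leak, check the saponin before raising the dose, as not every lot works. Make a fresh drug dilution and try half, the same and twice your saponin concentration, each with its own DMSO control. Include a 1% Triton X-100 sample to show what full release looks like. If you specifically need rings, titrate digitonin on saponin-freed parasites instead.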